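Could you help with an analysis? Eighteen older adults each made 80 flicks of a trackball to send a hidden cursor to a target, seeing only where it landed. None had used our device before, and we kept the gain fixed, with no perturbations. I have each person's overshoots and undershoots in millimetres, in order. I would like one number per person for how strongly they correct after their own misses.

A quick fit to all 80 flicks would partly measure learning your trackball's gain, because large, same-signed early errors dominate and lower the rate. Find each person's steady state first. Fit a bisquare robust mean to the last ten errors and record its 95% confidence interval's width. Add earlier trials one at a time, refitting back to trial one, and keep the window with the narrowest interval. Confirm that its errors are flat and near zero. Within it, robustly fit e[t+1] − e[t] = b0 + b1·e[t], and report −b1.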